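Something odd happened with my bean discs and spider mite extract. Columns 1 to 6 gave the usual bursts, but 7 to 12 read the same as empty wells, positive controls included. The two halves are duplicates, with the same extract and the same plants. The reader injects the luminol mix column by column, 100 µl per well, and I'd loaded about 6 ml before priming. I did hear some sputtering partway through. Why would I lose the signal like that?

The injector almost certainly ran out of luminol mix. Six columns of eight wells at 100 µl take 4.8 ml, and priming could easily use the remaining 1.2 ml. The sputtering was the pump drawing air, so columns 7 to 12 got no reagent and even the positive controls couldn't produce light. A full plate needs 9.6 ml before priming.

If you still have the plate, compare liquid levels: the dark wells should be 100 µl short. If they are, but plenty of mix remains in the bottle, the intake tube probably lifted clear of the liquid or a fitting let in air.

For the next run:

1. Make about 13 ml of mix, which covers the plate, priming and a reserve.
2. Use a conical tube, protected from light, with the intake secured at the bottom.
3. Flush the line with water to clear the air, then prime with mix until the stream is free of bubbles.
4. Check delivery into a spare plate. Ten 100 µl injections of water should weigh about 1 g. If they fall short, check the fittings and tip, or add the mix with a multichannel pipette and read immediately.
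5. Rinse the line with water afterwards so reagent doesn't dry in it.

Columns 1 to 6 should be usable, provided their controls behaved, but check the last wells of column 6 for short volumes. Exclude columns 7 to 12 as failed injections. If you need those duplicates, use fresh discs, because any that already received extract will have passed their burst. Nothing here suggests a problem with your plants or mite extract.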